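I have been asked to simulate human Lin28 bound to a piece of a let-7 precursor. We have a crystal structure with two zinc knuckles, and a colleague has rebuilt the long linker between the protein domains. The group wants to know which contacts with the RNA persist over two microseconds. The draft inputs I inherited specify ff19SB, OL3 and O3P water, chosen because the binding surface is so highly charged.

The water is what I need to settle first. With these force fields, polarizable O3P can disorganize a bound protein in a few hundred nanoseconds, beginning at long loops, termini and metal sites. Lin28 has all three, and I could easily mistake their decay for good sampling.

I will use fixed charges, but OPC alone won't do. It can hold a complex for 500 ns and still lose contacts on my timescale. Evidence for that interface loss is thin, so I'll check by building both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, with matching ions and bonded zinc.

Each gets staged equilibration and four 500 ns replicas before extension. Through to the last frame, I'll plot interface hydrogen bonds, any RNA tertiary contacts and zinc distances. Protein and RNA get separate RMSD curves, since normal RNA can hide a failing protein. Wherever fluctuations rise, I'll look at the structure for unraveling.

Contacts that persist in both setups go in the report. Those lost only in OPC get marked as model dependent.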